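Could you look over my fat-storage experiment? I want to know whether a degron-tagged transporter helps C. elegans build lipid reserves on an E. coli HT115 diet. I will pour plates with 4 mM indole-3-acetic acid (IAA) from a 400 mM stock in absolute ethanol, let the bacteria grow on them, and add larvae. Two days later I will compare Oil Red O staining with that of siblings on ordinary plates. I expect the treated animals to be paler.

Your bacteria have to grow on 4 mM IAA and 1% ethanol, while your readout depends on how much the worms eat. Around that dose, OP50 makes poorer lawns with ethanol-dissolved IAA or naphthaleneacetic acid (NAA) than with the water-dissolved potassium salt, K-NAA. That is a reason to check HT115, since underfed worms could stain pale whatever the transporter does.

Make 250 mM K-NAA in water and add 4 mL per liter of agar at about 50°C, giving 1 mM. Plain plates are its control. Alongside, pour 1 mM IAA plates and their control, which is 0.25% ethanol with your stock. Seed everything identically and compare the lawns.

Stain tagged and untagged worms from all four plate types, and confirm that the transporter disappears. Both auxins belong in this pilot because they can produce different phenotypes, with neither reliably superior. Normal fat on just one would not clear the transporter.

Plan the main experiment around 1 mM K-NAA, choosing IAA instead only if it shows the phenotype better with equal food.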